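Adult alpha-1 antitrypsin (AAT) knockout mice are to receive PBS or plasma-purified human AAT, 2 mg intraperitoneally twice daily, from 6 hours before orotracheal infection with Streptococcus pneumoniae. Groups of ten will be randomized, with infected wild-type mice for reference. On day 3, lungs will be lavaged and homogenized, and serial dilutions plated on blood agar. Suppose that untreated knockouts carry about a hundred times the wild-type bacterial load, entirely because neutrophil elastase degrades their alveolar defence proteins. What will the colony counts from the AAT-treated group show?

Since the excess bacterial load is attributed entirely to elastase, the outcome depends on whether enough active AAT reaches the alveoli. Human AAT inhibits mouse neutrophil elastase, and 2 mg is roughly 80 mg/kg in a 25 g mouse. Twice-daily dosing should build plasma levels of roughly 1 mg/mL or more, while inflammation increases leakage into the airspaces. Treatment also begins before neutrophils arrive, and three days is too short for a substantial antibody response to the human protein.

Oxidation is the main possible obstacle. Neutrophil oxidants and pneumococcal hydrogen peroxide can oxidise the reactive-site methionine, greatly slowing elastase inhibition. To abolish rescue, however, they would have to inactivate most alveolar AAT despite continual replenishment from plasma. Inactivation is likely to be strongest immediately around activated neutrophils, leaving useful inhibitor in the wider lining fluid. Wild-type mice also rely on oxidisable AAT, and their hundredfold advantage suggests that protection survives in this infection. Oxidation may therefore trim the benefit, but is unlikely to erase it.

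Could inhibiting elastase instead impair bacterial killing? The enzyme does help kill pneumococci, but mainly inside phagosomes, which extracellular AAT reaches poorly. Wild-type animals again show that normal inhibition is compatible with good clearance.

The AAT-treated knockouts should therefore yield substantially fewer colonies than PBS-treated knockouts in both lavage and homogenate, approaching wild-type counts. A rough expectation is a ten- to hundredfold reduction, with some residual excess possible if replacement is incomplete.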